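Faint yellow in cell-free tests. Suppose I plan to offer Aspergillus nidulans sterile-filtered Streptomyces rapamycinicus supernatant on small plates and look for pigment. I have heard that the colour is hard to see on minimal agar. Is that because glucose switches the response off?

Glucose does not abolish it, since the purified inducer, polaramycin B, works in liquid medium containing glucose. Yellow shows readily in thin mycelium and seems much less visible in dense growth, but the reason is unsettled. Less inducer per cell, masking and nutrient effects are all possible.

Use nutrient-free agar, feeding the fungus from a minimal-agar plug. Opposite it, apply 10 µL of filtrate from a seven-day liquid M79 culture, and include a fungus-only plate. Expect weaker colour than a live colony gives. If none appears, test concentrated bacterial extract against medium-only extract.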